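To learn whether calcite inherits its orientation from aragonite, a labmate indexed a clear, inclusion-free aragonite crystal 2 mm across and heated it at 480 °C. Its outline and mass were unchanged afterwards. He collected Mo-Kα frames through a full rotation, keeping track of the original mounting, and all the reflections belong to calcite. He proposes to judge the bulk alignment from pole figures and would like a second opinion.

Pole figures from an intact piece are the standard test of inherited orientation, and their weakness is that the interior can swamp a differently behaving surface. That matters when heating releases water that cannot escape. In millimetre-sized gypsum, such water apparently dissolves the parent and precipitates randomly oriented bassanite, so orientation has to be sought in grains ground to micrometre size before heating.

Here, however, the mass did not change. Aragonite and calcite are both anhydrous calcium carbonate, and this crystal had no fluid inclusions. There is no internal water to drive dissolution, and therefore no reason on that account to prepare fine grains for electron diffraction.

He should proceed as proposed. He can calculate pole figures for several calcite reflections and plot the parent's axes on them, stating both cell settings. Sharp maxima with a consistent relationship to those axes would support inheritance. Featureless figures would mean that the bulk has kept little alignment, and he can report either outcome as it stands.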